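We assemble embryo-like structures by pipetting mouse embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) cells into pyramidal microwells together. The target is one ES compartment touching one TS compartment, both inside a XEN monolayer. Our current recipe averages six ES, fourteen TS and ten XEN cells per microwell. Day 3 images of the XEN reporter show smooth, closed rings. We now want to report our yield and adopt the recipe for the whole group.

Counting closed rings would overstate the yield, because a ring may contain ES alone. XEN binds ES more strongly than TS does, so ten XEN cells can wrap the ES cluster and exclude TS. About five leave room for TS to attach, although the adhesion preferences are identical.

1. Hold ES and TS fixed and seed four, five, seven and ten XEN cells per microwell. This isolates the effect of number.
2. Stain all three lineages on day 1. Partial XEN coverage of ES is normal, whereas complete enclosure warns of excess. Sorting largely ends within 24 hours, so waiting is unlikely to help.
3. On day 3, score direct ES–TS contact and what the ring contains, since both define success.
4. Adopt a dose that preserves contact and covers both compartments. Expect only about 15% correct structures from wild-type cells.
5. Repeat if ES number or cell size changes, because the available surface probably sets the threshold.

Five and ten rest on limited images, and other labs' results are mixed, so confirm them with this series.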